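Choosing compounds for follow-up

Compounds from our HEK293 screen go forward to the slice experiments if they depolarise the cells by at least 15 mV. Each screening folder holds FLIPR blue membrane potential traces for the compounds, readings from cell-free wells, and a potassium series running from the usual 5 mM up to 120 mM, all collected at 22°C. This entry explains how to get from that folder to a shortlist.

1. Subtract background and divide each plateau by its baseline to get F/F0, because background flattens the response.
2. Regress ln(F/F0) on ln(K/5 mM) with an intercept, using only steps above 10 mM, since cells stray from Nernst behaviour near rest. The slope gives |z|, the magnitude of the dye's apparent charge. Avoid Goldman-Hodgkin-Katz voltages built on borrowed permeabilities, which can halve your estimates and discard real hits.
3. Compare |z| with the expected 0.6–0.7 before shortlisting anything. The fit can come within about 10% of voltage clamp, but only if K⁺ dominates the potential, which even HEK cells do not guarantee.
4. If |z| is 1 or more, recheck the voltage axis, because changes are probably underestimated.
5. If |z| is well below 0.6, hold the shortlist until perforated-patch recording verifies the calibration. The cells may depolarise less than predicted, letting a 7 mV compound pass. The benchmark rests on limited single-cell evidence, so plate optics could also be responsible.
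6. Once satisfied, calculate ΔV = (25.4 mV/|z|) × ln(F/F0) and apply the cutoff.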